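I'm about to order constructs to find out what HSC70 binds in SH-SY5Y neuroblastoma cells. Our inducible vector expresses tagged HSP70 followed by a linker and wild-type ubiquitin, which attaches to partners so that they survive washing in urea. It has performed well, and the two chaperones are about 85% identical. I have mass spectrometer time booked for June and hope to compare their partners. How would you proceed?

The usual move is to swap the coding sequence and keep everything else, but that could leave you with virtually no HSC70 partners. Wild-type ubiquitin can ruin this bait while sparing HSP70, probably because lysine 48 seeds chains that direct its conjugates to the proteasome.

Order both baits with K48R ubiquitin, so that the chaperone is the only difference. Add matched ΔGG constructs, which lack the last two glycines, and a ubiquitin-only construct. Before June, confirm that active baits produce ladders and ΔGG baits do not.

Prepare about twelve active and twelve ΔGG denaturing isolations per bait. Normalize to bait, impute from the lowest 5% of intensities, and divide the active mean by the ΔGG mean. Use 1,000 label permutations and a 5% false discovery rate. Drop ubiquitin-only hits, look for HOP, HIP and HSP90, and favor partners that repeat.

The mechanism is unproven, and your cells may differ. Blotting both ubiquitin variants with and without brief proteasome inhibition is a sensible, though unvalidated, check.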